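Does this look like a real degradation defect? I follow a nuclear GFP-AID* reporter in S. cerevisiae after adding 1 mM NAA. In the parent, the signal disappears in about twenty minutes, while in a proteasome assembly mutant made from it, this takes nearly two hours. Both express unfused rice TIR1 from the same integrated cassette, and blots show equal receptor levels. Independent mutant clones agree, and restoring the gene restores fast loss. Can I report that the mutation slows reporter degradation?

Yes, that is the straightforward reading, and your controls support it.

A gap of this size can have another explanation when budding yeast strains carry different receptor designs. Fusing Skp1 to rice TIR1 can slow depletion considerably while preserving more of the starting protein, even though one might expect tethering to help. A mutant carrying the fusion could therefore look defective beside a parent carrying plain TIR1. Both of your strains have the same unfused receptor at the same level, so that explanation does not apply, and there is nothing to rebuild.

Analyse the curves in the usual way. Subtract background, divide each reading by that culture's value at time zero, and compare the time to half signal across independent cultures. Show the usual NAA-treated receptor-free control to account for signal changes unrelated to degradation, and plot the rescued strain beside the parent and mutant. You can then report that the mutation slows auxin-induced degradation of this reporter, which fits a defect in proteasome assembly.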